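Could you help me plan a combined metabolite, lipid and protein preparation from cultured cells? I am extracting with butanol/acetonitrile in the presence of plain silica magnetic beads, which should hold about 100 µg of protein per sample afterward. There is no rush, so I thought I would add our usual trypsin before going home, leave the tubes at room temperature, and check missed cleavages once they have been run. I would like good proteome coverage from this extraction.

Even with the night free, use a short, hot digest with heat-stable rapid trypsin. On protein aggregated this way, it should identify around a quarter more proteins than your plan. Your proposed check would hide the shortfall, because an overnight digest can release very thoroughly cleaved peptides, and anything still on the beads goes uncounted.

Extract with 420 µL of cold 3:1 n-butanol:acetonitrile plus 80 µL of aqueous beads at 10:1 beads:protein. Sonicate cold for five minutes, leave on ice for five, and draw off the extract on a magnet.

Next comes the step that matters most. Give the beads 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide, then 10 µg of rapid trypsin. Mix for 40 minutes at 60 °C and 1,000 rpm. Acidify the recovered liquid with 50 µL of 2.5% trifluoroacetic acid before desalting.

This advice has not been widely validated, so pilot both digests in quadruplicate with matched input. Let identifications, sequence coverage and quantitative precision outrank missed cleavages.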